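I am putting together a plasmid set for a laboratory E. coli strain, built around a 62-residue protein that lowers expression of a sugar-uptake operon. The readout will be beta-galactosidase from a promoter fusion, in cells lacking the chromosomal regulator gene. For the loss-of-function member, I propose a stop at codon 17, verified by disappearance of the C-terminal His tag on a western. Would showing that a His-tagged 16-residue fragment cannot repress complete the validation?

No, you need to measure repression by the codon 17 plasmid itself. An allele can pass both of your checks and still work. Puumala virus NSs does so when expressed from a plasmid with a stop at codon 21: its tagged bands vanish and its tagged fragment is inert, yet it inhibits a reporter no less than wild type. The residual peptide appears to be responsible. Whether your bacterial regulator shares this behavior is a question for the assay.

Prepare four strains carrying wild type, empty vector, the unaltered codon 17 allele, and a matching allele stopped at codon 2. Leave the sequence after codon 17 in place and the peptide unfused. Check the codon 2 strain by western for proteins initiated farther along the gene. Measure beta-galactosidase in all four together, and repeat from fresh transformants. Any His-tagged fragment needs an untagged twin, and its failure cannot outweigh repression by the whole allele.

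If codon 17 represses more than codon 2, put the codon 2 plasmid in your set instead.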